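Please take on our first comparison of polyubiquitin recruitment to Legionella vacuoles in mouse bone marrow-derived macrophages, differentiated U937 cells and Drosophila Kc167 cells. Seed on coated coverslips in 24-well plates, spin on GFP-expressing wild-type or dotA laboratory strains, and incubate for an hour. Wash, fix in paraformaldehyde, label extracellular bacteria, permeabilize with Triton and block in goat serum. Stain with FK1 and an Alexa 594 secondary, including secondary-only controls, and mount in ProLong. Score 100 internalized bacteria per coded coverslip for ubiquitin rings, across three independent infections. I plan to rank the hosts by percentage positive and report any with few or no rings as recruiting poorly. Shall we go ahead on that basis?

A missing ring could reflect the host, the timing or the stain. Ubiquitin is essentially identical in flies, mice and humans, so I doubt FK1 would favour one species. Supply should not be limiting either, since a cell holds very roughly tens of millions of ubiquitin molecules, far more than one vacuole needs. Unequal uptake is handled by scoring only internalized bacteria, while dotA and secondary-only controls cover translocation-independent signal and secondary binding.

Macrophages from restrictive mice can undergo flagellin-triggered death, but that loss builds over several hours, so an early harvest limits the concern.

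That large ubiquitin supply raises a different question, though: what will each ring be seen against? Some of the pool is in chains on cytosolic proteins, which fixation retains and FK1 also binds. Scoring rings is therefore a judgement of contrast. A coat that is obvious against dim cytosol could disappear against bright cytosol, and I have no grounds to assume that primary macrophages, a human line and a fly line share the same background. The ranking could partly reflect visibility.

Would the controls tell me? Secondary-only coverslips would stay dark because this is real primary antibody binding. If wild type and dotA both lacked rings, that could mean either no recruitment or hidden recruitment, so I would need to look at the surrounding cytosol. Masking is far from certain, as laboratories differ over U937 cells and it is unconfirmed in Kc167, but it is cheap to check.

I would go ahead with intact cells, imaging all hosts at identical, unsaturated settings to compare cytosolic signal and the separation of wild type from dotA. Hosts with clear separation can be ranked. Any host whose cytosol is bright enough to hide the rings seen in the others should be reported as not reliably assessable in intact cells, with no claim that it recruits poorly.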